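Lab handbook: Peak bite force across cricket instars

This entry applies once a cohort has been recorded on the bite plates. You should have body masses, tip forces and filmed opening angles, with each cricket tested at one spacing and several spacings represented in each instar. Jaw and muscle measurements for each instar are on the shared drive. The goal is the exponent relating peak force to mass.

1. Estimate the optimal opening angle separately for each instar by fitting its anatomical force-angle model to its bites. Young crickets open wider, yet could be closer to their own optimum.

2. Regress the optima on mass, and merge them only if the data justify it. A common curve can push the exponent the wrong way.

3. Divide each force by the fraction of peak that its instar's curve predicts at that angle, then fit log force against log mass. This compares peaks with peaks.

4. Repeat without sparse instars. The shift is not established in crickets, so check that any trend holds.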